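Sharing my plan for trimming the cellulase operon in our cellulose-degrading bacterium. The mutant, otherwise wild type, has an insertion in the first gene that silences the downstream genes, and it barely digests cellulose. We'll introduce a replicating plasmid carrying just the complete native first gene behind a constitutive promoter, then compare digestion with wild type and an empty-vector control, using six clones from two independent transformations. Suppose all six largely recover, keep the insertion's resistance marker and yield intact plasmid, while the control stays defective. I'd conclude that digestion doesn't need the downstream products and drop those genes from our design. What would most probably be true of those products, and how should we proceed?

The conclusion requires the downstream genes to remain silent in the complemented cells. Recovery could mean that the first protein is sufficient, perhaps working with enzymes encoded elsewhere. Still, a set of cellulase genes being dispensable is surprising enough to examine what else the plasmid supplies.

Simple loss of the insertion is unlikely, because its marker remains. Unrelated suppressors would not readily explain six recovered clones from two transformations alongside a defective control. But the complementing plasmid has something the empty vector lacks besides a protein product, namely a long stretch of homology to the operon, preceded by a constitutive promoter.

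A single crossover within the first gene, on the downstream side of the insertion, would place that promoter and an intact first gene directly ahead of the remaining chromosomal genes. The interrupted copy and its resistance marker would stay upstream. Free plasmid could coexist with the integrated copy, or persist in other cells of the culture, so recovering intact plasmid does not exclude this. Independent transformations do not exclude it either, because every clone has the same opportunity to recombine, and growth on cellulose would enrich the cells that did. The empty vector cannot take this route.

The downstream products are therefore probably being made again in the digesting cultures, most plausibly through plasmid integration. This is an inference, and its likelihood depends on how much homology lies beyond the insertion, but the proposed observations cannot show that the products are unnecessary.

Keep the genes in the design for now. Assay their proteins in the cultures that actually digest cellulose, alongside PCR from the plasmid promoter into the second chromosomal gene. Drop them only if a strain with those genes cleanly deleted, and the first gene expressed, still digests well.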